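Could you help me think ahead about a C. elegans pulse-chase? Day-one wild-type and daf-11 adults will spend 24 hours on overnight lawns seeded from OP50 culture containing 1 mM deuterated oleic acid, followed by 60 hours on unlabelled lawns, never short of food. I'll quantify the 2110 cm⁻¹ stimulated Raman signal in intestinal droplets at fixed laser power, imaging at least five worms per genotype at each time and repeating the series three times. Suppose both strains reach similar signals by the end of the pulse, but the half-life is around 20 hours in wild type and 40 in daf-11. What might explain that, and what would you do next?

My first thought is that the oleate might disturb the stores I'm tracing. Roughly 100 µL of seeding culture carries 30 µg, against perhaps tens to a hundred micrograms of fatty acid in the lawn, so it could shift composition. But both strains eat it, reach similar signals and are chased without it. A twofold artefact would need a large, lasting, genotype-specific response, which I think unlikely.

Pool size matters more. My half-lives imply losses of about 3.5% and 1.7% per hour, so if daf-11 stores twice the fat, absolute outflow could be identical. Similar pulse signals don't exclude that. Equal uptake would leave daf-11 only about 20% brighter after 24 hours, which I could easily miss.

I also can't equate loss with oxidation. A few hundred eggs, at roughly 25 pL each, rival the mother's volume, so reduced yolk export could contribute substantially.

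I'd read this as genuinely slower fractional turnover of intestinal fat in daf-11, most likely through reduced lipolysis and oxidation, given its defective sensory cGMP signalling. Next I'd measure total lipid at 2845 cm⁻¹ and integrated intestinal label to estimate absolute flux, count eggs and image their label, then test neuronal daf-11 rescue and whether atgl-1 knockdown narrows the gap.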